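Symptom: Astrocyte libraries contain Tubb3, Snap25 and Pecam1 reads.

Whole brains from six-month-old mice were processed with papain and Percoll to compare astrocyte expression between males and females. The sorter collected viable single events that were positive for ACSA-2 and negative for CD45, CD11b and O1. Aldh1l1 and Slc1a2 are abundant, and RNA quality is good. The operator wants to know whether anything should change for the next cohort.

Restrict collection to ACSA-2-high cells in both sexes, leaving the earlier gates in place. To find the cutoff, backgate the bright and intermediate populations onto forward and side scatter, where their profiles differ. A simple positive gate includes the intermediate population, a source of neuronal as well as vascular RNA. Neither viability staining nor the fragility of adult neurons prevents this, because debris can carry transcripts through the sort. Adding CD31 would target only the endothelial part. Confirm in a pilot that the narrower gate leaves Tubb3, Snap25 and Pecam1 very low.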